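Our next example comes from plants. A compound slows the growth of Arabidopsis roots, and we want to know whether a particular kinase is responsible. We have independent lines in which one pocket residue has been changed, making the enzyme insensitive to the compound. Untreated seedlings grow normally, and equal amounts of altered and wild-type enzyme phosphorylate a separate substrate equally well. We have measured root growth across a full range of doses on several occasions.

These curves reflect whichever drug-sensitive enzymes the roots depend on. When a gatekeeper change weakens a kinase, dependence may shift to a backup, and a drug that hits the backup can mask resistance. But our mutant phosphorylates its substrate at full strength, so there is no lost activity to replace. Go ahead and divide the mutant EC50 by the wild-type EC50, taking a confidence interval from the replicate log ratios. A ratio clearly above one supports action through this kinase, while a ratio tightly around one points toward another target.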